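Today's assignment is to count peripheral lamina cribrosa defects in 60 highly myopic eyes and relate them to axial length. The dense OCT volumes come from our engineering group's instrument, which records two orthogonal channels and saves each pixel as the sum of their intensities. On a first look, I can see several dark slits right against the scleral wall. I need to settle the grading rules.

Most people would begin by following each slit through adjacent B-scans, checking for vessels above it, and confirming it en face. Is there any reason for me to do more?

Those checks fall short when an instrument detects a single polarization component. Birefringence in the sclera can then turn the returning light away from the detected state and draw a false slit at the insertion. But our pixels are already |E1|² + |E2|². Signal that leaves one channel arrives in the other and still gets counted. These images are polarization-independent, so that mechanism cannot explain my slits.

I will use the ordinary rules, then. A defect must interrupt the lamina on neighboring slices, have a matching en face gap, and lie clear of shadows from vessels or other overlying tissue. Where the insertion is too dim to see, I will mark it ungradable. I will grade masked to axial length and have a colleague read the scans independently. Slits that pass go into the analysis as focal defects, with no rescanning needed.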